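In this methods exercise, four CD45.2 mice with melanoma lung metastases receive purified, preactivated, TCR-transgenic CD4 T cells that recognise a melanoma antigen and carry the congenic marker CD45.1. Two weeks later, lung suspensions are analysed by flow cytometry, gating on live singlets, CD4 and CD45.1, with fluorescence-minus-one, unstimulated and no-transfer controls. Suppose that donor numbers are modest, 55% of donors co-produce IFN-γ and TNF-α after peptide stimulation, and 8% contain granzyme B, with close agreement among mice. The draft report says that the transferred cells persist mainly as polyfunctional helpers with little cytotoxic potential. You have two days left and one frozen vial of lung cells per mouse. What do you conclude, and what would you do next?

The draft describes all transferred cells, whereas the measurements describe recovered cells that still stain for CD4. The question is whether those are the same population.

Host contamination and misplaced thresholds are unlikely explanations, given the no-transfer and fluorescence-minus-one controls. The unstimulated control supports a real cytokine response. Peptide stimulation could release granzyme B and lower its staining, but that would be apparent in the unstimulated samples already acquired. Close agreement among mice shows reproducibility, although a shared gating error would be equally reproducible.

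The CD4 gate is harder to dismiss. CD45.1 already identifies donors, so requiring CD4 adds the assumption that they kept their coreceptor through two weeks of antigen exposure. As a matter of known T cell biology, activated CD4 cells can reduce surface CD4, and some can acquire CD8 along with a cytotoxic programme. Purity at transfer does not prevent this. The gate could therefore remove precisely the cells most likely to contain granzyme B, and none of the controls would flag their absence. Modest donor numbers fit that possibility, but also fit ordinary contraction. It remains a real risk of unknown size, and it is cheap to test.

The first day should go to regating the existing files on live singlets and CD45.1 without requiring CD4, then plotting CD4 against granzyme B in stimulated and unstimulated samples. The no-transfer control will show whether any CD4-negative events exceed background. On the second day, the vials should be stained without peptide for viability, CD45.1, CD45.2, CD3, CD4, CD8α, CD8β and granzyme B, to establish the identity and share of any missed donors in each mouse.

If nearly all donors retain CD4 and little granzyme B, the description largely stands, although killing was never measured. A substantial granzyme-rich population outside the old gate would overturn it. Until then, the report should say only that donors remaining CD4-positive are frequently polyfunctional and seldom contain granzyme B.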